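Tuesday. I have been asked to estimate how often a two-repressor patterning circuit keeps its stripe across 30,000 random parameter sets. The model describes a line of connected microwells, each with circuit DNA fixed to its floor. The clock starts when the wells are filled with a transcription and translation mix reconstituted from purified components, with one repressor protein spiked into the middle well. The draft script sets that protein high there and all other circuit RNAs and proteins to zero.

I should check whether those zeros describe the wells. They cause trouble when a regulator is already being expressed at the moment a simulation begins, as ci and ptc are in a fly embryo before en comes on. The model then spends its first minutes rebuilding a repressor that should have been there, and cells can fall into the wrong stable state. In that case I would solve the background steady state for each parameter set.

Here, nothing can be transcribed until the mix reaches the DNA, and that moment is time zero. The purified mix brings no circuit products with it, apart from the spike that the script already includes. Any early race between the repressors therefore happens in the real wells too. A parameter set that loses the stripe during that race deserves to be counted as a failure, and equilibrating first would supply protein that does not exist.

I will keep the script's initial conditions, match the spike to the pipetted concentration, run the 30,000 sets and report the fraction that retain the stripe.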